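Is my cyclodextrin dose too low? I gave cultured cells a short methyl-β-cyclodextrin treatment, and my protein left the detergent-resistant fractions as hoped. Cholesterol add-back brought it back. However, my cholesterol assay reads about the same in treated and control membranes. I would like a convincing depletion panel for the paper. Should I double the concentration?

Keep the dose and widen the analysis. Your treatment may have removed phosphatidylcholine and sphingolipids without visibly changing total cholesterol. Your assay cannot see that, and rescue could simply mean that cholesterol compensates for them. Quantify all three by mass spectrometry in each condition, normalize to membrane protein, and compute each loss as 1 − treated/vehicle. Findings differ among labs, and bulk assays can miss surface losses, so test this explanation before adopting it. Meanwhile, claim only a cyclodextrin-sensitive shift that cholesterol loading reverses.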